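A missing band can persuade a hurried reader that gut tissue contains no curli, a bacterial protein fibre. Yet the single acid treatment that dismantles cultured curli can leave tissue curli too large to enter the gel, possibly because debris shields it.

An antibiotic can likewise seem useless against bacteria inside tubing implanted under rodent skin. Host tissue plugs the bore and probably excludes the drug, so the tubing should be split beforehand. Both negatives may reflect an agent that never arrived.

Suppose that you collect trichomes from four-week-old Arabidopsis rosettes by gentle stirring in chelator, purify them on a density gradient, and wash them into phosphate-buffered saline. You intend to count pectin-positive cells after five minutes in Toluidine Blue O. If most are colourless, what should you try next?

Here the dye is the agent, and the undamaged wall probably obstructs it as debris or a plug would. Your count would be too low, inviting you to blame the chelator for extracting pectin. Nothing needs cutting open, however. Vortexed trichomes mostly stain in five minutes, and stirred ones catch up in about an hour.

1. Mix 20 µL of suspension with 20 µL of 0.02% dye.
2. Incubate for at least one hour in the dark, then score pinkish purple walls.
3. Confirm the dye works on a vortexed aliquot.
4. Suspect pectin loss only if both the long stain and a Ruthenium Red aliquot are weak.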